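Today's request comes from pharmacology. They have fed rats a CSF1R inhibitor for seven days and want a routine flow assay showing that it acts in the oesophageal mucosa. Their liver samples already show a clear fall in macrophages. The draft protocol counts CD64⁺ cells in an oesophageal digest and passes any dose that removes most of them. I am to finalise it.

That pass criterion assumes both that oesophagus responds like liver and that CD64 identifies macrophages. Such borrowing fails in the acutely Candida-infected mouse tongue. There, about four days of CSF1R antibody depletes Langerin⁺ dendritic cells, themselves CD64-high, while macrophage-like Langerin⁻ CD11c⁺MHCII⁺ numbers barely move. Something similar here could make us reject an active dose.

The tongue evidence is slight, and I have a different species, tissue and drug, so I need a pilot.

I will first try the tongue digest on muscle-free, minced mucosa: 45 minutes at 37°C with 1 mg/ml trypsin, 2.4 mg/ml collagenase IV and DNase I, and no gradient. With reagents validated for rat, I will split live CD45⁺CD11c⁺MHCII⁺ cells by Langerin and CD11b, measure Zbtb46 in the subsets, and distinguish recruited monocytes. Macrophages outside that gate get their own count. I will compare bead-based numbers with vehicle-fed rats and check epithelial sheets for cells the digest missed. Whichever population reproducibly falls will become our readout.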